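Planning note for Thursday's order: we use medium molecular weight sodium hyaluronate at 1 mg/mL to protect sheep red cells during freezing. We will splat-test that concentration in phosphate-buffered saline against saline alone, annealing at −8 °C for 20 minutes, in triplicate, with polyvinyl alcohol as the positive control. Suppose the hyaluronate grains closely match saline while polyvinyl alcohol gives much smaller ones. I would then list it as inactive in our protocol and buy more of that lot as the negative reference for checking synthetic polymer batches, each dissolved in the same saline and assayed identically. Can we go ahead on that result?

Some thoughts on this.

The first issue is whether a red cell cryoprotectant could credibly be inactive in a splat test. It could, because protection can come from effects on membranes, water movement or the unfrozen solution without any slowing of ice recrystallization. Hyaluronate is a flexible, highly hydrated polyanion, and there is little reason to expect strong ice binding at 1 mg/mL.

An insensitive assay could also produce a match with saline, for instance if twenty minutes allowed too little grain growth. The much smaller polyvinyl alcohol grains answer that concern, since they show that the blank coarsened enough for inhibition to be seen. Saline also maintains liquid between the grains at −8 °C, avoiding the false positives that arise in pure water.

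Next is whether hyaluronate changes the background enough to make it a misleading reference. It contributes only about 2.5 mM sodium against roughly 150 mM already present, which is negligible. Its viscosity rises as freezing concentrates it, but any important effect on grain growth would have appeared in the comparison with saline. The same holds for active impurities, and buying the same lot avoids changes in purity or molecular weight distribution. Activity might emerge at other concentrations or in other buffers, but the claim is confined to this protocol, and the synthetic polymers will share its saline and annealing conditions.

None of these concerns survives the stated design. Given that result in triplicate, the hyaluronate can be listed with good confidence as inactive at 1 mg/mL in this assay, and Thursday's order can go ahead.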